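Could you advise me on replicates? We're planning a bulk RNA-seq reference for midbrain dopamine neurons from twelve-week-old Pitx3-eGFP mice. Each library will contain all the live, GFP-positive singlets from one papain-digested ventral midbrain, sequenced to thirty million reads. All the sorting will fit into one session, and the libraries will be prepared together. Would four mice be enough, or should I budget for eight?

People usually ask about batch effects first, but one session and one library preparation largely take care of those.

Before choosing a number, consider that a single visible trait defines your sample. If other cells share it, every replicate includes them, and replication just makes the wrong average more precise. Plant biologists meet this when they count pink root nodules as infected: hormone-treated chickpeas also make uninfected pink ones, and scoring more roots cannot correct the count.

Your green is similarly inclusive. Pitx3-eGFP labels neurons with little dopamine transporter (Dat), roughly half of which are non-dopaminergic. They also happen to come through adult isolation disproportionately well, and can go from around a tenth of labelled cells to more than half. That estimate is rough, but a quarter of each pool could be the wrong cells. Eight libraries might agree beautifully while understating dopamine transcripts and overstating glutamate and GABA markers.

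Spend the first animals on composition. Cross in a Dat-Cre-driven red reporter and require both colours, recording that you thereby omit Th-positive, Dat-low subtypes. Count reporter, TH and Dat overlap in twelve-week sections, midline included, and compare it with individual cells from a pilot sort. If you can't breed the cross, index-sort and sequence single cells, then sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3. Choose between four and eight using the variation among those verified profiles.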